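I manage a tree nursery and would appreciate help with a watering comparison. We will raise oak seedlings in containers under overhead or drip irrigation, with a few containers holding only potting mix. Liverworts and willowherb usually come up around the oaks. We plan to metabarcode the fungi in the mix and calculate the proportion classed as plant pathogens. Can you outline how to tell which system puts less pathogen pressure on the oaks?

Plan to split that proportion into its contributors. It includes fungi that attack any plant, so a watering effect could be mostly one fungus living on your liverworts or willowherb. One-taxon responses are known in grass pots, and your own data will have to show whether containers of oak behave similarly.

Start by tabulating the commonest pathogen variants and testing which respond to irrigation. Estimate the irrigation effect twice, once with everything and once omitting the dominant responder. Put the two effect sizes and their uncertainty side by side, because a similar estimate that loses significance has not vanished.

Then verify the main identifications and consult host records. Group the fungi into plausible oak pathogens, generalists included, and specialists on other plants. Log the companions in each container. Absence from the mix-only containers won't tie a fungus to oak, as their shade, wetness and weeds may differ.

If the difference holds among plausible oak pathogens, follow it up. If it largely disappears, report it as mainly one fungus's response, an important one if that fungus is known to attack oak. If its host is uncertain, try checking oaks and companions separately for infection before choosing a system on disease grounds.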